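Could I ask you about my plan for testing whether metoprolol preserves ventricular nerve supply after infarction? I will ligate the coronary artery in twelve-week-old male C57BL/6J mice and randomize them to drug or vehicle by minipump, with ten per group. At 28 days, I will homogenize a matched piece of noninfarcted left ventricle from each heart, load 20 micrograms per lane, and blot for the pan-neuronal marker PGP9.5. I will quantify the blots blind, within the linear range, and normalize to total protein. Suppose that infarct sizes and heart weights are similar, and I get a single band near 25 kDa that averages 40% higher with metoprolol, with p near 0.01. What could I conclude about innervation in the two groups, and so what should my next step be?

The tempting reading is that metoprolol preserved nerves. Randomization, blinding, linear detection and total-protein normalization make a measurement artifact unlikely. Similar infarct sizes and heart weights argue against unequal injury or dilution by hypertrophy, and a single band near 25 kDa fits the intended protein.

What remains is which cells made it. PGP9.5 is the deubiquitinase UCHL1, which stressed cardiomyocytes and activated fibroblasts can also express. Noninfarcted ventricle is remodeling at 28 days, and homogenization pools all these sources.

Could weak expression outside nerves matter? Assume that nerves supply 0.5% of tissue protein, and set their PGP9.5 concentration at 1. If they initially supply the whole signal, a 40% increase requires an extra 0.4 × 0.005 = 0.002. The remaining tissue could provide that at 0.002/0.995, or about 0.2% of the neuronal concentration. Even with five times as much nerve, it would need only 0.01/0.975, or about 1%. Neuronal enrichment therefore cannot secure the interpretation.

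Metoprolol might be expected to reduce stress-induced expression, which would favor the neural reading, but that direction is not established in these hearts. More protein per axon could also raise the signal without any difference in fiber length.

The supported conclusion, with good confidence, is that treated hearts contain more PGP9.5 per unit protein in the sampled region. Preserved innervation is plausible but unresolved, and a non-neuronal contribution is a risk rather than a finding.

The next step should be blinded immunostaining of matched ventricular sections for PGP9.5, with tyrosine hydroxylase to identify sympathetic axons and counterstains for myocytes and fibroblasts, measuring fiber density and signal outside fibers in each mouse. Tissue must be reserved for fixation before homogenizing, and sham-operated hearts are needed to distinguish preservation from sprouting above normal. True preservation should appear as fiber loss with vehicle and a density closer to sham with metoprolol.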